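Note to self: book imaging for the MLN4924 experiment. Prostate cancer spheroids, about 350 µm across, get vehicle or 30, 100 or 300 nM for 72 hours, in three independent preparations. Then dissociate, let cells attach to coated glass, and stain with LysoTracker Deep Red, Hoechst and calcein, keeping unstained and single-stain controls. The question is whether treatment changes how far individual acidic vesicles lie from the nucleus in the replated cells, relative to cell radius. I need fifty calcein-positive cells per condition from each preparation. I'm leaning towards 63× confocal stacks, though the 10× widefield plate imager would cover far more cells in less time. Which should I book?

Acidic vesicles are mostly a few hundred nanometres to about a micrometre across, and they often crowd together beside the nucleus. A typical 10× objective resolves roughly a micrometre laterally at far-red wavelengths and collects light from the whole thickness of the cell. A high-aperture 63× confocal resolves about 0.3 µm and provides optical sections.

An apparent shift towards the nucleus at 10× could reflect real movement, but it could equally arise if treatment made central vesicles larger or brighter while faint peripheral ones went undetected. MLN4924 can also enlarge cells and nuclei, so vesicles might become easier to separate in treated cells without changing their relative positions. Dividing by cell radius addresses overall size, but cannot correct unequal detection. Confocal stacks greatly reduce that problem, while calcein and Hoechst supply the cell and nuclear boundaries. Autofluorescence and bleed-through are covered by the unstained and single-stain controls, and calcein selection excludes dead cells.

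An absence of change at 10× would be similarly ambiguous, since vesicles could move within an unresolved patch without visibly altering it. Thousands of additional cells would not recover those positions. At 63×, the corresponding concern is that a small effect might be missed through limited sampling. Fifty cells per condition should nevertheless give a reasonable mean for each preparation, and the inference ultimately rests on the three independent preparations, whose number the plate imager would not increase. Four conditions make 600 cells in total, or 200 per preparation, which is a manageable confocal workload with several cells in many fields.

Dissociation and attachment could erase an arrangement that existed inside the spheroid, but the question explicitly concerns the replated cells, so this does not undermine the measurement. For the same reason, imaging depth in a 350 µm spheroid is irrelevant. The objective only has to see through a single cell on glass.

The faster instrument would sacrifice the resolution on which the measurement depends. Book the 63× confocal stacks and run the experiment as planned.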